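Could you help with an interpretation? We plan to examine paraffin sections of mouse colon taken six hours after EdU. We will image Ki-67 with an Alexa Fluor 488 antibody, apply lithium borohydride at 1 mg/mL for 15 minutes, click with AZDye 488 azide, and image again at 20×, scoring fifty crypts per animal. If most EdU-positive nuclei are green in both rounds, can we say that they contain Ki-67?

You are reading two labels through one channel with an erasing step between them. Some signals outlast treatments expected to remove them, and are then credited to whatever comes next. Clicked AZDye 488 does this in mouse paraffin sections: it stays bright through repeated borohydride, making EdU-labeled nuclei look positive for any later green marker.

For that to happen, the clicked dye must already be present when the marker is imaged. Your Ki-67 picture precedes the click, so EdU cannot contribute to it. The dye you need to erase is Alexa Fluor 488 on an antibody, which bleaches well, and earlier borohydride does not noticeably impair clicking. So yes, count those nuclei as containing both EdU and Ki-67, and run the sequence as written.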